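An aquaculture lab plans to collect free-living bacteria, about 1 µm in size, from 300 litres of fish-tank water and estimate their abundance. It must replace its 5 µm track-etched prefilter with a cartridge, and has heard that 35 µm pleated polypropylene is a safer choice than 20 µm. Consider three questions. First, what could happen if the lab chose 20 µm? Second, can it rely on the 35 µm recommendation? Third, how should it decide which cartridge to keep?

1. Cartridges can lose cells far smaller than their rating. At 20 µm, spun-bonded or pleated, they lose a third to a half of cultured Synechococcus, so these bacteria might be undercounted too.

2. Only provisionally. That grade can recover Synechococcus almost fully, but success may depend on the organism, product and water.

3. Start at 35 µm. Run 300 litres of tank water through everything at working flow, two or three times, counting input and final recovery by flow cytometry. Keep the cartridge if it roughly matches the membrane. Otherwise, go coarser and recount.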